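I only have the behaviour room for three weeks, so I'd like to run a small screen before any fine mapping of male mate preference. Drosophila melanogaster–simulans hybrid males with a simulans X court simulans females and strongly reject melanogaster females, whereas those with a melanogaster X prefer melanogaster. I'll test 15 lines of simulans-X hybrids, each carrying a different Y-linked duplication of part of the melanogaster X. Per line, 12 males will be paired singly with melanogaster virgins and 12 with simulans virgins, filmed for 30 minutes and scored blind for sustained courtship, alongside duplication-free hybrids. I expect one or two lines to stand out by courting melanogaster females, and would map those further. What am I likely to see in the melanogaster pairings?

The reciprocal hybrids point to a large effect of the X, so looking there makes sense. Could twelve males reveal it? If controls almost never court melanogaster and a duplication brought that up to eight in twelve, you would see it even across fifteen comparisons. General sluggishness from the extra DNA should show up in the simulans pairings, so that is covered too.

But does adding a piece of X recreate what made those hybrids differ? The males that prefer melanogaster have the entire melanogaster X and no simulans X. Yours will have one melanogaster fragment on top of a complete simulans X. Duplication mapping works well for rescuing a recessive defect, where one working copy supplies what is missing. Here the simulans alleles presumably work, helping to produce an active aversion to the melanogaster female pheromone 7,11-heptacosadiene, and you are removing none of them.

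For a line to stand out, then, its segment must both act in the presence of the simulans copy and be sufficient without the rest of the melanogaster X. Your reciprocal males establish neither condition. Each carries only one X, so dominance was never tested, and a whole-chromosome effect could reflect several loci acting together. A single dominant factor remains possible, provided your duplications cover it, but nothing you describe favours one.

Might partial effects still show? Against strong rejection, a modest weakening of aversion may produce hardly any sustained courtship. And even with a uniform background rate of 5%, you would expect about two of fifteen lines to have two or more courting males by chance. That would look temptingly like the one or two hits you anticipate.

So I expect little or no sustained courtship of melanogaster females across all fifteen lines, much like the duplication-free hybrids, with brief approaches and the odd persistent male but no convincing line to map. That would mean no tested segment is enough to override the rejection, while leaving open that those segments contain preference genes.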